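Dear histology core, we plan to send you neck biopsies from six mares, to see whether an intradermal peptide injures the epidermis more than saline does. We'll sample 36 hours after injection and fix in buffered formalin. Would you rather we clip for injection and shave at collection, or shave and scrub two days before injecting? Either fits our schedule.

Your second option works on the control tissue well before the test starts. A reference that is already partway to the outcome leaves less change to detect. Fungal strains with a switchable gene can be defective before it is switched off, despite growing normally, so the gene's importance gets underestimated. With saline sites already injured, you would similarly underrate the peptide's harm.

Please take the first option. An early shave and antiseptic scrub can leave equine epidermis microscopically ulcerated, with inflammation beneath, even after three and a half days and with nothing visible. Clip gently and shave immediately before the punch. We expect cleaner controls that way, though it hasn't been verified, so also send untouched and prepared, uninjected skin from each mare, coded for blind scoring.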